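An ice bucket can make an antibody look species-specific. After cold pre-incubation, one antibody blocks the human cell-death protein BAK but appears to ignore mouse BAK. It binds the mouse version more slowly, possibly because a loop must move aside, and works when pre-incubated warm.

A buffer can mislead too. An enzyme built to digest bacterial walls can kill nothing in near-neutral Tris, yet work in another buffer at the same pH, while its relatives may prefer different conditions. The reason is unknown. In each case, a uniform procedure lies within one candidate's working range and outside another's.

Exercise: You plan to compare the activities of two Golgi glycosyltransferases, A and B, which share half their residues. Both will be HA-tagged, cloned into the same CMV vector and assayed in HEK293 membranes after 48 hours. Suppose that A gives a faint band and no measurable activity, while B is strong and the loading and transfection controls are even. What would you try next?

Solution: The vector is the uniform procedure, like the ice or the Tris. B's success, like that with human BAK, shows only that the conditions suit B. You risk dismissing A as unstable or inactive when too little is being made, and repeats would reproduce the error.

Change the vector before trying degradation inhibitors. A single backbone can restrain two related coding sequences to very different degrees, enough to explain a whole expression gap, perhaps through their interplay with its 5′ untranslated region. Move both genes into a vector that differs there, retaining tags and Kozak sequences. Test two preparations of all four plasmids, and calculate A/B from quantifiable, loading-normalized bands. If the ratio nears one, A is not inherently poorly expressed. Then compare activities at matched protein levels, subtracting control-cell background and including a normally expressed, catalytically dead mutant.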